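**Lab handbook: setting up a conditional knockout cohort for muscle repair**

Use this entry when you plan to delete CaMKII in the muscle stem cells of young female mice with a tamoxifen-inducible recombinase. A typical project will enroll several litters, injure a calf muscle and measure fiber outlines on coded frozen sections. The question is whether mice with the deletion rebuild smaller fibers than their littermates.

1. **Check the protein before setting dates.** Quiescent satellite cells can retain CaMKII three months after tamoxifen, so the customary wait does not ensure its removal. Measure recombination and protein in cells sorted from uninjured and once-regenerated legs of the same knockouts, with controls. Use them fresh, since growing them might lower the signal.

2. **Deal with technical faults.** It is tempting to bet on a very stable protein, but unrecombined cells or stray cell types could give the same band. Correct poor deletion or purity before continuing.

3. **Choose the design.** If protein survives good recombination and falls only after regeneration, our first bet is two injuries, piloted beside one. The hunch is that one injury misses part of the gene's role, though division may dilute the protein in time. The remaining steps describe that pilot.

4. **Induce all groups alike.** Starting at four weeks of age, inject tamoxifen intraperitoneally for six days running, then weekly to twelve weeks. Include Cre-negative floxed littermates and Cre-only mice to account for treatment and recombinase effects.

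5. **Give the preparatory injury.** At twelve weeks, deliver 3 µl of 10 µM cardiotoxin to each of ten gastrocnemius sites. Leave eight weeks for the muscle to rebuild.

6. **Examine a separate cohort.** Blot satellite cells from regenerated muscle to verify protein loss. Record fiber size and Pax7-positive cell numbers, since defects from the first repair would affect the second.

7. **Reinjure the same muscle in the rest.** Measure cross-sectional area after 14 days. Expect a modest deficit, about 10–15% for the δ/γ double knockout, and size groups accordingly.

8. **Limit the conclusion.** Fibers receive knockout nuclei through fusion, so both fibers and satellite cells now carry them. Report smaller fibers as impaired regeneration without calling the defect specific to satellite cells.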